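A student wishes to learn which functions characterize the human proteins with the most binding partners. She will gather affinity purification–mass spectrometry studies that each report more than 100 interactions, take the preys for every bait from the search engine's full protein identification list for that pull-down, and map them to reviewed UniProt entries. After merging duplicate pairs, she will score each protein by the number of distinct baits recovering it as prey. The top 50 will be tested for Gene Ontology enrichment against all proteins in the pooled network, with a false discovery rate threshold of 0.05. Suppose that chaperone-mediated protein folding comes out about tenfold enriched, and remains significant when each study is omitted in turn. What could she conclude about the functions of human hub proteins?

The preys come from each pull-down's full identification list, with no filtering against negative controls. Such a list often contains hundreds of proteins, most of which are background that sticks to the beads, antibody or tag. Her score therefore largely measures how often a protein is detected, whatever the bait.

Could abundance alone then put chaperones at the top? It would need them to appear in a large share of pull-downs without specific binding, and that is just what to expect. Chaperones make up roughly a tenth of cellular protein mass, mass spectrometry favours plentiful proteins, and HSP70, HSP90 and the CCT subunits are routine in control purifications. A background protein can be credited with nearly every bait, while a scarce, true hub is credited with only a few. The numbers needed are also small. If roughly 1% of network proteins carry the annotation, just five among her top 50 would give tenfold enrichment.

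Her safeguards do not address this. Using the pooled network as the reference treats a protein seen once the same as one seen everywhere, so it does not match for abundance. The false discovery rate deals with chance, and omitting each study in turn cannot remove a bias they all share.

She can conclude that chaperones are among the most frequently recovered proteins in these experiments, but not that protein folding characterizes human hubs. Chaperones do have many real clients, but this analysis would probably give the same result whether they did or not.

She should rebuild the network from interactions scored against control pull-downs, using SAINT or a similar method, and check the leading preys against the CRAPome contaminant database. She should then test enrichment against abundance-matched proteins and compare with a binary interaction map, such as yeast two-hybrid. Enrichment that survived those steps would support a claim about hubs.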